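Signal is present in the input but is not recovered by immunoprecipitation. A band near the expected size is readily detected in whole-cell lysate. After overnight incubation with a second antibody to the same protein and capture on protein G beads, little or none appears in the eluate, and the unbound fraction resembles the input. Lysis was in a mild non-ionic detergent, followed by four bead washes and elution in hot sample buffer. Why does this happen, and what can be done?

Most likely the IP antibody doesn't recognise the native protein. An unbound fraction that resembles the input means the protein was never captured, so washing and elution aren't the main problem. Many antibodies, especially those raised against peptides, bind epitopes that are buried by folding or by binding partners. The best fix is an IP-validated antibody to another region, and the blotting antibody is worth trying too. Alternatively, lyse in 1% SDS, heat at 95°C for five minutes and dilute tenfold in Triton buffer before the IP. This exposes linear epitopes but loses interaction partners.

Next, the antibody may not be binding the beads. Protein G doesn't capture IgM or chicken IgY usefully, so check the species and isotype, and use anti-isotype beads if necessary. Strong heavy and light chains in a Ponceau-stained eluate show that this step worked. A reasonable starting point is 2 to 5 µg of antibody and 25 µl of bead slurry per 0.5 to 1 mg of lysate, with no DTT in the lysis buffer.

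The third possibility is that the input band isn't your protein. The blotting antibody may be detecting something else of similar size, which the IP antibody correctly leaves behind. Knockdown or knockout lysate settles this. If the band persists despite confirmed depletion, look for a fainter one that fades before replacing the blotting antibody, since a cross-reacting protein can outshine a scarce target.

To separate these quickly, run native and denatured IPs side by side with an isotype control, stain the membrane, and probe input, unbound and eluate with each antibody. Recovery only after denaturation means a hidden epitope, while missing IgG means failed bead capture. A band enriched in the eluate but seen only by the IP antibody, or by both at a different position, casts doubt on the original band. Use the cleared lysate as input, and a conformation-specific secondary if the target runs near 50 or 25 kDa.

If neither antibody works, express a FLAG- or GFP-tagged version and capture it through the tag.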